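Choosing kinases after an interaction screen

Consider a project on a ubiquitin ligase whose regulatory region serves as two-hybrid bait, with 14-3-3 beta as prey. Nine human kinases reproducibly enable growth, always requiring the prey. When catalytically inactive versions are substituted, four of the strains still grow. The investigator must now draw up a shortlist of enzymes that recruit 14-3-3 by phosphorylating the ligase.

The prey is a 14-3-3 protein, and that family binds many kinases. Any of these enzymes might therefore connect prey to bait physically, in addition to modifying the bait. Once the connection suffices for growth, disabling catalysis has no visible effect. Striking off the four could thus lose real regulators, and their mechanism should be listed as undetermined.

All nine are classified in mammalian cells. The bait is expressed with active kinase, inactive kinase or vector alone, at comparable levels. Phosphorylation is measured on immunoprecipitated bait as phosphoprotein stain per unit of total protein. Binding is measured as the fraction of input bait retained by immobilized recombinant 14-3-3. A kinase makes the shortlist when its active form increases both quantities over both controls by more than replicates vary. Otherwise the effect is "not detected", since a single site may escape the stain.

The five that needed activity in yeast face the same test, because that requirement does not identify what they phosphorylated. Even a shortlisted enzyme could act through another kinase, so proof of direct phosphorylation requires purified proteins.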